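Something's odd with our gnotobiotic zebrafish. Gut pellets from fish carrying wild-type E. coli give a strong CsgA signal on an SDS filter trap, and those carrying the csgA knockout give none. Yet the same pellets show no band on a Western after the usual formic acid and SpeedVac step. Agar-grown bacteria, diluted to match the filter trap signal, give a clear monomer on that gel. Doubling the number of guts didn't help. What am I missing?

My best bet is that one formic acid treatment isn't enough. It usually dissolves agar-grown curli, but curli in gut tissue can resist it and stay in the well, so blot with the wells and stacking gel attached.

Disperse the pellet in 90% formic acid, freeze the whole suspension at −80°C for an hour and lyophilize for 24 hours. Do three rounds with fresh acid, then load promptly in sample buffer with 8 M urea, unboiled. If the dye turns yellow, add Tris base. This is less certain for E. coli in fish than for Salmonella in mice, so compare zero, one and three rounds, looking for signal to shift from the well into monomer and dimer.

Gut material can also spoil monomer recovery. Wet pellets dilute the acid, mucus and lipid trap protein during drying, and surviving digestive proteases can attack the released CsgA. Doubling the guts doubles the interference. Spike that same amount of agar-grown bacteria into a knockout gut pellet and process it beside bacteria alone and a wild-type pellet. Filter trap each before and after formic acid.

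If the spike disappears, clean up the pellets before the acid. Heat them in 2% SDS, which curli survives, spin hard, wash twice with water and dry.

A surviving spike doesn't prove the gut fibers dissolved. If the wild-type signal still traps or sits in the well, try further rounds or HFIP.

If the spike survives but the wild-type trap signal vanishes without yielding monomer, suspect fibers nicked by gut proteases, which fall apart into fragments. Harvest with inhibitors and use a Tricine gel and 0.2 µm membrane. Should monomer never appear, quantify by filter trap against standards diluted in knockout homogenate.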